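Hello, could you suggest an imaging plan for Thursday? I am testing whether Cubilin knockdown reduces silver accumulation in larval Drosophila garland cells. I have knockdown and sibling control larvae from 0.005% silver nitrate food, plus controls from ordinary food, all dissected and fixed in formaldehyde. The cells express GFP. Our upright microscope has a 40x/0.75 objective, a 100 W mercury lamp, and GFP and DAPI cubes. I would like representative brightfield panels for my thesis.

The most useful thing you can do is give every cluster the same short UV exposure before its brightfield picture. Untreated silver inclusions may be just yellowish, which would make your controls look poorly loaded and hide a knockdown effect. UV leaves them permanently brown, so use it on purpose.

1. Switch on the mercury lamp early and let it stabilise.
2. Use a spare silver-fed sibling to set the time. Take one picture before UV, then others after 5, 10, 20 and 40 accumulated seconds through the DAPI cube. Pick the first time beyond which the granules get no darker. Expect around 10 seconds, although that is only a working value.
3. Choose your brightfield camera settings on a control darkened for that time, and lock them.
4. On the experimental slides, find and focus each cluster with transmitted light. Browsing in the DAPI channel would darken some more than others.
5. Take your GFP pictures first, with identical exposures, as the next step may bleach the label.
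6. With the 40x in position, select the DAPI cube and open the shutter for your chosen time, using a timer.
7. Shut it, go back to brightfield, and collect several focal planes for stacking so that deep granules are included.
8. Repeat in all three groups, including knockdown clusters where you see nothing. Do not alter the objective, attenuation or fluorescence field diaphragm, and do not let neighbouring exposures overlap.

Your silver-fed siblings should now show distinct brown granules, and the ordinary-food cells should show none. If the knockdown has few, follow up with a brief fluorescent dextran pulse on live tissue to help tell reduced entry from faulty transport to lysosomes.

State the UV dose in your legend and keep the claim qualitative. The improvement in contrast has not been measured, and twice as dark need not mean twice the silver.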